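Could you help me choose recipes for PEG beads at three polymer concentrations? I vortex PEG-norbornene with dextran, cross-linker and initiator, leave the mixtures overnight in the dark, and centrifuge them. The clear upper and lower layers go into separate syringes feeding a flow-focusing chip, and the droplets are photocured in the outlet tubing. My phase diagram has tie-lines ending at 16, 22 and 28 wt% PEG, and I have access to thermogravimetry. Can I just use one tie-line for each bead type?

Yes, you can. Endpoints become misleading when a whole mixture is vortexed and cured straight away. The phases then appear to be partly homogenized, and pellet polymer content follows overall PEG. Your layers equilibrate overnight and enter the chip separately, so each droplet is PEG-rich phase surrounded by the liquid it is already in equilibrium with. The endpoint is the right estimate of its composition before curing.

1. Pick one mixture on each of your three tie-lines. Moving along a line changes how much of each layer you get while leaving their compositions unchanged, so choose a point that fills both syringes.

2. Estimate the upper layer's share of the total mass as (P − Pb)/(Pt − Pb), where P is overall PEG and Pt and Pb are its concentrations in the upper and lower layers.

3. Equilibrate and run the chip at the temperature used for your diagram. Draw off each layer without disturbing the interface, and always pair layers from the same tube.

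4. Adjust the flow rates to obtain similar droplet diameters, since viscosity will differ between recipes.

5. Give every batch enough light to cure fully. Check that a longer exposure no longer changes the swollen bead size.

6. Wash out the dextran, swell the beads in water, and pack them using the same centrifuge settings.

7. Run thermogravimetry on independently prepared replicates, dividing the loss at about 350–425 °C by the starting wet mass.

8. Plot that fraction against endpoint concentration, and interpolate if you need to adjust a recipe.

Expect the pellets to rank in endpoint order, provided cross-linking is comparable. Their values will fall below 16, 22 and 28%, because the beads swell and water remains between them.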